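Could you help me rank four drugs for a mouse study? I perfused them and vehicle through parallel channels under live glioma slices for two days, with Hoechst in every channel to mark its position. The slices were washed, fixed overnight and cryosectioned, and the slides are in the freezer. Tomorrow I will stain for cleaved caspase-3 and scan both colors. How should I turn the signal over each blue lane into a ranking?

Your lane marker is Hoechst given to live tissue. It can stay localized through fixation yet spread to all nuclei when sections are wetted, so tomorrow's scan could misassign apoptosis among your drugs.

Warm the slides in a closed box with desiccant, air-dry them in darkness, and image the lanes and tissue outline without buffer, mountant or coverslip. Then stain and align the scans by edges and holes. Rank drugs by caspase-positive area fraction relative to vehicle, using equal strips centered on the dry lanes. The evidence for spreading is qualitative, so check a spare section before and after wetting.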